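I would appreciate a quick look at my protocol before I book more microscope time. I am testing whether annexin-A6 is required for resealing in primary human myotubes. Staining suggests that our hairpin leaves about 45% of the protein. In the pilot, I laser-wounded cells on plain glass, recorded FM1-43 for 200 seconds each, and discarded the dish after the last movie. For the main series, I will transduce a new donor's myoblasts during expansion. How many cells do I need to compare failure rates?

Nearly half the annexin is still there, and your observation ends at 200 seconds. Such cells can leak slowly or plateau very high, so as many as half may be impossible to call. More movies would not reveal which of them later die.

Keep the dishes, and switch to glass with coordinates. Also move transduction to about eight hours after the onset of differentiation, because depletion during expansion may leave you without myotubes.

Before injury, photograph each field and label the targets and a few untouched neighbors. Wound in 2 mM calcium and film as before. An hour later, find each labeled position and record whether its cell is present. Divide the wounded cells lost by the total wounded, including those with ambiguous movies. Plan on about 100 per condition, spread across five independent experiments with scrambled controls.

Not every lab sees the same pattern. Check with this donor that untouched cells hold on, retained cells are alive by viability staining, and frank dye failures tend to vanish. Then confirm any effect with another hairpin.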